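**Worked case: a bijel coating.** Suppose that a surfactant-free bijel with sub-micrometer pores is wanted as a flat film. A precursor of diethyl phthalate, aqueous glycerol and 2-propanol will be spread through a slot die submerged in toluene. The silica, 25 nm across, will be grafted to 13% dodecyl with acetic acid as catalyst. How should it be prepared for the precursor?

Evaporation is the usual concern with thin coatings, but a submerged die never exposes this one to air.

The less visible issue is that the particles are treated in one medium and used in another. Surface charge can reflect the final aqueous bath even after that bath has been replaced, so purification also helps to determine how a material behaves.

Here, three water washes would leave the silica near pH 3. In extruded fibers, such particles give pores of about 10 µm, whereas those taken to pH 8 give sub-micrometer ones, with much the same contact angle. Since the mechanism is unproven and films exchange solvent in a different geometry, a similar penalty is only suspected. It could easily be mistaken for a fault of the die.

The preparation should therefore include raising the aqueous pH to 7–8. Wash three times, reserve an unadjusted sample, and titrate two portions with 0.1 M NaOH to measured values of 7 and 8. Pass all three through two centrifugations and redispersions in 2-propanol, finishing at 30–40 wt%. Coat each at 16 wt% particles and measure pores through the full thickness. If films behave as fibers do, the pH 8 portion should be much finer than the reserved sample, and should be used for the coating.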